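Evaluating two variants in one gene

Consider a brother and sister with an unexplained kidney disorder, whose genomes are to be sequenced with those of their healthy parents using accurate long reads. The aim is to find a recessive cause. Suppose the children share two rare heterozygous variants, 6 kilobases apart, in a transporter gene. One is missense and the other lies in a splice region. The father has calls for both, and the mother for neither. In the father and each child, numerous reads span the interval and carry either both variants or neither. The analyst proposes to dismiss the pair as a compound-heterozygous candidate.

Two variants form a compound heterozygote only when they occupy opposite copies of a gene, an arrangement called trans. Analysts commonly infer this from one call in each parent. That inference fails when software omits an allele that a parent really carries, and a true gene is then rejected despite correct calls in the children. For this reason, a pair shared by affected siblings is kept when one of its members is called in neither parent.

In the present case, the arrangement can be read directly from single molecules. The ordinary evaluation proceeds as follows.

1. Identify the informative reads. Only those covering both positions link the variants directly, and they should map uniquely and have good base quality at both sites.

2. Sort each child's reads by the alleles they contain. Variants in trans give reads with the first variant alone and reads with the second alone. Variants on the same copy, or in cis, give reads with both and reads with neither. These children show the cis pattern.

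3. Compare the parent who has the calls. The healthy father has the same two-variant chromosome, consistent with his passing it to both children. Neither variant is left without a source.

4. Ask whether the conclusion depends on an absent call. It does not, since the children's reads would establish cis even if the mother had never been sequenced. Searching her alignments for these two alleles could not reverse the result.

5. Record the reason as observed cis phase. The finding concerns this pair, so a different variant on the maternal copy would be judged on its own evidence.

The splice-region location of one variant does not change the reasoning. However damaging the two changes are, they affect only one copy of the gene. The analyst should dismiss the pair as proposed and continue with the rest of the genome.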